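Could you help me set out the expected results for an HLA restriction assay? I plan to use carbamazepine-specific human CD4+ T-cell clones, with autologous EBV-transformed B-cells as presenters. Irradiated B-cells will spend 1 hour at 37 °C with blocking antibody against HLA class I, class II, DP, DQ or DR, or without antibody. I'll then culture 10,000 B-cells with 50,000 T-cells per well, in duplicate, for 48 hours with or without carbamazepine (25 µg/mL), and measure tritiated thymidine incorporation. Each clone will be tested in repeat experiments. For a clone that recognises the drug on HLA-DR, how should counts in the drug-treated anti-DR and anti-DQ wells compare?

A DR-restricted clone needs its receptor to contact DR while carbamazepine is present, so I expect anti-DR to interrupt stimulation. Could the antibody preparation suppress proliferation regardless of target? Azide preservative could if enough remained for 48 hours, and activated human T-cells themselves carry DR. However, mimicking blockade would require losing most of the response, which is unlikely at ordinary blocking dilutions. Similarly formulated anti-DQ, anti-DP and anti-class I would also reveal general toxicity.

Could the other steps obscure the difference? Irradiated B-cells retain HLA and incorporate little thymidine, with residual uptake captured by the drug-free wells. An hour at 37 °C should not strip unrelated HLA molecules. Carbamazepine at roughly 100 µM is normally tolerated, as is its suitably diluted solvent, and loss to plastic should be minor. Drug, medium and thymidine exposure are also shared by both antibody conditions.

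I therefore expect much lower counts in drug-treated anti-DR wells, falling towards the drug-free background, while anti-DQ wells stay near the high counts seen with drug and no antibody. Anti-class II should also inhibit, whereas anti-DP and anti-class I should have little effect. I would read that pattern as DR restriction.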